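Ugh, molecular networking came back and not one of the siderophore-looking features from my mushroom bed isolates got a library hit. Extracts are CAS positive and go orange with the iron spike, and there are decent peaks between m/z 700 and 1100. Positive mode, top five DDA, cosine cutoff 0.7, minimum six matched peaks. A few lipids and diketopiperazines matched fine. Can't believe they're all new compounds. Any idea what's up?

Most likely they're known siderophores whose matching spectra aren't in the library. Coverage is patchy, and ferric or sodiated ions rarely match a protonated, iron-free reference. Your other hits suggest the workflow itself works.

Open the raw MS/MS for your five best features to separate the possibilities:

- Rich spectra suggest a missing entry or the wrong ion form. Compare spiked and unspiked runs for partners 52.911 apart (iron), and check for 21.982 (sodium) and 23.958 (aluminum). Search the neutral, metal-free masses in the Natural Products Atlas, and rerun with analog search enabled.

- Sparse spectra dominated by the parent need more energy. Reinject unspiked extract at about 20, 40 and 60 eV. Try cosine 0.6 with four matched peaks, inspecting any hits by eye.

- Missing or noisy spectra mean top five DDA skipped the peak apex. Use an inclusion list and dynamic exclusion.

Check isotope spacing too. If your isolates include Pseudomonas, which is common in mushroom beds, some features could be doubly charged pyoverdines, and fluorescence of iron-poor cultures under UV would be a quick clue.

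If you still have no names, run antiSMASH on your isolates' genomes or those of close relatives, then buy the likeliest standard. One good match can anchor a whole cluster.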